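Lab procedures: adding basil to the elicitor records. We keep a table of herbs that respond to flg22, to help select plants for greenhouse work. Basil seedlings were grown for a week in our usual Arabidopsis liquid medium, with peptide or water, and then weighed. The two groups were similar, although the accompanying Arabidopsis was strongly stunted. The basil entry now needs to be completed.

Entering "insensitive" could mislabel a responsive plant. The usual 1% sucrose can mask inhibition in poppy while Arabidopsis still responds. That evidence is limited, so test basil itself.

1. Cross 0% and 1% sucrose with water and 5 µM flg22, keeping everything else identical to isolate sugar.
2. Weigh at least eight seedlings per group after five to seven days.
3. Calculate 100 × (1 − mean treated weight / mean mock weight) within each medium, because baselines differ.
4. Repeat independently, and judge basil in whichever medium gives healthy controls and reproducible inhibition.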